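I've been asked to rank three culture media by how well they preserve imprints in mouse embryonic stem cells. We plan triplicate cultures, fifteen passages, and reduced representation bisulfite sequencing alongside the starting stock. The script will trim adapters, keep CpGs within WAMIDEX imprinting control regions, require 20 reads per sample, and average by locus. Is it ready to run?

One step discards data on a preset limit before anyone looks. Such limits remove real cases that happen to be atypical. Peptide searches do this when they allow only two uncut sites, and so never score the long fragments from a hurried digest. My limit is the coordinate list. Affected CpGs beyond it would disappear, and a harmful medium could look safe.

So it isn't ready. Catalogued intervals can split or cut short an imprinted region, losing nearly everything at Zac1 despite good coverage. I'll test genome-wide first, then plot gaps and 1–2 kb flanks. Where adjoining CpGs sit near 50% in the stock and fall sharply across replicates, I'll merge or extend. I'll then score all three media on those boundaries, reporting the original scores alongside.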